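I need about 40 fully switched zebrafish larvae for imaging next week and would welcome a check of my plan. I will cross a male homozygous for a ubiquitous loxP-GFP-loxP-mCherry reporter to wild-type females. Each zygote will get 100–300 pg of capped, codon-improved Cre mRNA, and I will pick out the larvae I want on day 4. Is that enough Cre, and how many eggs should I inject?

Yes, that is enough. Picogram doses fall short when Cre is injected as purified TAT-Cre protein, which gives no detectable recombination at 100 pg and needs about 1–2 ng. You are injecting codon-improved mRNA, and it works in the range you propose. Expect about half or more of the healthy larvae to switch completely, which is ample when you can choose among them.

1. Check that the RNA is intact on a gel, and keep a freshly thawed aliquot on ice. Dilute it to 150 ng/µL with RNase-free solutions.
2. Calibrate the needle to 2 nL by measuring drops in oil. Each drop then contains 300 pg. For 100 pg, you would use 50 ng/µL.
3. Collect eggs promptly and inject into the cell before the first cleavage. Mock-inject a group of siblings to show the background losses and the appearance of the unswitched reporter.
4. Inject about 150 fertilised eggs. With a homozygous father, all of them carry the reporter. If you allow for losing a quarter, and half of the remainder switch fully, you will have around 55 usable larvae.
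5. On day 1, remove dead and malformed embryos, and compare the losses with those in the mock group.
6. On day 4, examine both channels. Keep larvae that are red and have lost their green, because mosaics show mCherry too and cannot be excluded by looking at red alone.
7. Use a few spare larvae from that group for PCR against the unrecombined allele, with a mock-injected sibling as the positive control.

There is no reason to raise this reagent to nanogram amounts. Set up enough crosses for 150 eggs plus controls, and inject 300 pg as your plan allows.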